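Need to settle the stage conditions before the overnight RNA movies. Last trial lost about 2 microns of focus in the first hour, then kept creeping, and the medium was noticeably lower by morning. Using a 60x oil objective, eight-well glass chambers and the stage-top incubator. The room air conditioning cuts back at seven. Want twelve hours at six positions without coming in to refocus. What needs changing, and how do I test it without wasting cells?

The drift is most likely thermal, and the medium loss is evaporation. Preheat the incubator and an objective heater for at least three hours, then let the mounted, oiled chamber settle for 45 minutes. Block draughts and ask for constant overnight air conditioning.

Use hardware focus lock with an offset for each position, keeping positions close so the oil follows. Without it, use transmitted-light autofocus and a short z-stack.

Humidify the gas, fill the reservoir and spare wells with water, and use about 400 µl medium per standard well. If evaporation persists, overlay with embryo-grade mineral oil.

Rehearse the full twelve hours, spanning seven o'clock, with beads stuck to the glass under medium. Log focus and temperature, and weigh the chamber without spare-well water before and after. Aim for under 0.3 µm drift and 5% medium loss.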